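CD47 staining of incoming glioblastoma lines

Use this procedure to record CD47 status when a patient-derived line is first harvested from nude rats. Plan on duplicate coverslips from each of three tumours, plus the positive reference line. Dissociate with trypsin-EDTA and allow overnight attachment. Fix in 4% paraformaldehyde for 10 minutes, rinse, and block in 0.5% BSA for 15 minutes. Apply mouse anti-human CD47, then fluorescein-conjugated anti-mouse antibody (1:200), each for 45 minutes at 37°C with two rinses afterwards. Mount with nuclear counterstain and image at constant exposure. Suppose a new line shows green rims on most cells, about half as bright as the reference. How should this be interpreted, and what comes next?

Green rims are what I would expect from a surface protein on fixed, unpermeabilised cells, and glioblastoma commonly expresses CD47. Still, the procedure has no negative control, so I wonder whether the secondary could produce this picture by sticking directly to the cells. The block is brief, and there are only two rinses. However, ordinary sticking at 1:200 tends to give a faint, diffuse haze, with bright debris and dead cells. To change my reading, it would have to outline most cells at half the intensity of a true positive, which seems unlikely.

The rat host gives me a more specific concern. Nude rats still have macrophages and make immunoglobulin, and an anti-mouse secondary can recognise rat IgG unless it is cross-adsorbed. But trypsin, washing and overnight culture should remove much of any antibody coating the tumour cells. Host macrophages could bind antibody through Fc receptors, though I would expect a subset of small cells rather than most of the attached population.

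I also consider whether trypsin has lowered the signal. Overnight recovery should allow substantial replacement of any cleaved surface protein, so this might affect brightness but would not create false rims. Cell spreading and fluorescein bleaching also affect intensity, so I would not translate half the brightness into half as many molecules.

I would record the line as CD47-positive, with membrane staining on most cells and weaker intensity than the reference under these conditions. Next I would score the positive fraction and background-subtracted intensity for each of the three tumours, then continue expanding and banking the line. A secondary-only or isotype coverslip in the next run is a cheap confirmation, and I expect it to be dim. If the expression level matters for later experiments, I would measure it by flow cytometry alongside the identically handled reference, gating on live human cells.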